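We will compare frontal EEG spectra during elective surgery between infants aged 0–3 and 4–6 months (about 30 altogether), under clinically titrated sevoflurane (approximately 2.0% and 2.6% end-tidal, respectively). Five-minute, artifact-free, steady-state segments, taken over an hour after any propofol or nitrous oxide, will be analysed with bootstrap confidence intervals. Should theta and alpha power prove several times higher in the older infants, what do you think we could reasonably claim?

You could reasonably claim that, under sevoflurane as clinically given, infants aged 4–6 months have much more frontal theta and alpha power than those aged 0–3 months, most plausibly reflecting brain maturation.

The point that needs weighing is that the older infants receive more sevoflurane. The minimum alveolar concentration (MAC) is roughly 3.2 to 3.3% across these ages, so the groups sit at about 0.6 and 0.8 MAC. For dose to explain the result, that modest step would have to multiply power in both bands several times. In brains able to generate anaesthetic alpha rhythms, those rhythms are generally present by 0.6 MAC and tend to level off or weaken with deeper anaesthesia. Theta does rise with concentration, so dose could contribute to the exact ratio, but it is an unlikely explanation for a several-fold rise in both.

Age, by contrast, can readily produce a change that large, because thalamocortical circuits develop rapidly over these months, as the emergence of sleep spindles illustrates. Steady-state, artifact-free segments taken over an hour after other agents leave little room for induction effects. About 30 infants should be enough to resolve such a difference, with the bootstrap resampling infants.

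Report it as an age-related difference during routine sevoflurane anaesthesia, giving both concentrations. In practice, it would mean that weak alpha power in the youngest infants does not by itself indicate inadequate anaesthesia.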